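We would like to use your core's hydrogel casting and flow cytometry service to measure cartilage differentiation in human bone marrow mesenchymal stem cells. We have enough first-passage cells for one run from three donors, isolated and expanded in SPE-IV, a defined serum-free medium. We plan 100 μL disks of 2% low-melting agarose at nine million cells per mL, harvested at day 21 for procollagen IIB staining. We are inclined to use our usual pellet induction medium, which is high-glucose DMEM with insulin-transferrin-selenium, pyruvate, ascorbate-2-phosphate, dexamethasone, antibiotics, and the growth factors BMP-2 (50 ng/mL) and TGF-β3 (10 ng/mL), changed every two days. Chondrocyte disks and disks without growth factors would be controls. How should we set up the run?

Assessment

Each disk holds 900,000 cells, so I first wonder about starvation. A 100 μL disk about 8 mm wide is 2 mm thick, and glucose diffuses to its middle in roughly half an hour. The cells are also far less crowded than in a pellet, so a few milliliters changed every two days should suffice. Growth factor access seems fine too, since the pores of 2% agarose are much larger than either protein.

The move from pellets to agarose changes something else, though. Nine million cells per mL puts neighbors about 50 μm apart, mostly out of contact, and agarose offers nothing for integrins to grip. Pellet cells get survival signals from each other and their shared matrix, which lets them tolerate a lean medium. These cells have known only SPE-IV in culture, and would lose its support and their attachment on the same day. Insulin and the two growth factors might sustain them until they build matrix, but they could die first. Chondrocytes tolerate agarose well, so that control could look excellent while the stem cell disks fail.

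Would keeping SPE-IV as the base solve this? It would remove one of the two shocks, although an expansion medium might also weaken differentiation. With only one run, I would not stake every cell on either base. Staining worries me less, because procollagen IIB can be detected inside released, permeabilized cells, and the chondrocytes will check that procedure.

I consider early cell death in the DMEM medium a substantial risk, though far from certain. Cast the disks as planned, but divide each donor's disks between your usual medium and SPE-IV carrying the same induction supplements, with controls lacking BMP-2 and TGF-β3 in both, and keep the chondrocyte disks. Measure survival as well, using live/dead staining of a spare disk around day three, then viable cell counts and a fixable viability dye at day 21, so that death cannot pass for failed differentiation.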